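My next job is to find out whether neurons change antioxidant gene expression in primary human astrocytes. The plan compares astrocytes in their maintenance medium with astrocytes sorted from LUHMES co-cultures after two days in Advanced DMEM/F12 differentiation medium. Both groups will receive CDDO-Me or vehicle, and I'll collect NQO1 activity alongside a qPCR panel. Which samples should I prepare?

Each co-culture reading will come from astrocytes that have met both neurons and a new medium. That medium alone increases Nrf2-dependent NQO1 activity, which I could wrongly credit to neurons. Other Nrf2 targets may or may not follow.

So I need neuron-free astrocytes in both media first, given 10 nM CDDO-Me or 0.1% DMSO for 30 hours. I'll compare vehicle activities directly, then induction. Should differentiation medium erase the response, I'll try Neurobasal/B-27 and verify differentiation and induction in co-culture. For the final comparison, both groups will share one medium.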